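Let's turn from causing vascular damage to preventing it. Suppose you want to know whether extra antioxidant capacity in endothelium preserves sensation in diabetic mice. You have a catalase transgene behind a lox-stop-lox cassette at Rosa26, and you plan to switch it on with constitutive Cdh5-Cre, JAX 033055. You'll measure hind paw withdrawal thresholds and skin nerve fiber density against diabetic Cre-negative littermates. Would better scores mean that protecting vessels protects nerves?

They wouldn't be enough, because you may have put catalase into the nerves themselves. With the Rosa26 HyPer-DAAO allele in C57BL/6 mice, this driver reaches nearly all lumbar dorsal root and nodose neurons. That isn't established for your allele, but you should plan for it. Perhaps the promoter fires briefly in fetal ganglia, or perhaps this Cre transgene is misexpressed. Neither explanation is confirmed.

Your most useful move is to breed the very same catalase allele to Tie2-Cre, JAX 008863. With HyPer-DAAO, that driver gives expression in arteries and none detectable in dorsal root neurons.

Next, see whether that holds in your animals. Take lumbar ganglia from untreated adults of each cross, and stain for the transgene product, NeuN and an endothelial marker. Vessels are your positive control. Littermates with the allele but no Cre are your negative control, and if they light up, sort out leak or background before going on. If only vessels express it, you can proceed for that tissue. If neurons do too, that driver can't carry your claim. The stain tells you where expression occurs, without telling you why.

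Are you also going to examine the diabetic heart or stomach? Then stain the nodose as well, since we can't take it for granted that Tie2-Cre spares it.

Now confirm increased catalase activity in vessels from both crosses, and put them through identical diabetes and testing protocols. If Tie2-Cre spares the neurons and both crosses are protected, you have support for an endothelial effect, bearing in mind that both drivers can reach blood cells. Protection with Cdh5-Cre alone points toward neurons, though vessels might still help.

You could consider an inducible Cdh5 driver activated in adulthood, but it would need its own validation. For this project, start the Tie2-Cre cross alongside the first one.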